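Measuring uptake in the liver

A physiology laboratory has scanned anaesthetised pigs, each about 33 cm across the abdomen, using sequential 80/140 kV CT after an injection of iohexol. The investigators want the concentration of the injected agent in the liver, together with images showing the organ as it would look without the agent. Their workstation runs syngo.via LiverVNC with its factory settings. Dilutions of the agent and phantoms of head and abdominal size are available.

A hasty reading of the ordinary CT image would count all of the liver's brightness as uptake, although unenhanced liver already measures several tens of HU. Dual-energy decomposition separates the tissue's contribution from the agent's.

LiverVNC does this by treating the entered dual-energy ratio as a head-sized iodine value and adjusting it for the subject's size. Trouble arises when the program is borrowed for calcium, whose ratio changes less with size. In an abdomen, the excessive adjustment can make sequential results about a fifth too low and drive split-filter results to either end of the scale. Iohexol, however, is an iodine agent. The correction is being applied to the material it was designed for, and the standard procedure is appropriate.

1. Load the low-energy and high-energy series and confirm that the liver lines up, since breathing can move it between sequential acquisitions.
2. Keep the standard head-sized iodine ratio for 80/140 kV. The software supplies the adjustment to abdominal size.
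3. Leave the iodine beam-hardening correction on.
4. Retain the usual fat and soft-tissue basis materials, which suit liver.
5. Generate the iodine map and the virtual non-contrast image.
6. Place several regions of interest in uniform liver, away from large vessels, ribs and streaks. Record the mean iodine concentration and virtual non-contrast HU in each.
7. As routine quality control, process known dilutions in the abdominal phantom with the same settings. Their reported concentrations should agree with the prepared values, and their virtual non-contrast values should lie close to that of the diluent alone.

Report each animal's mean in milligrams of iodine per millilitre, along with the injected dose and the delay between injection and scanning. The virtual non-contrast series provides the requested view of the liver without the agent.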